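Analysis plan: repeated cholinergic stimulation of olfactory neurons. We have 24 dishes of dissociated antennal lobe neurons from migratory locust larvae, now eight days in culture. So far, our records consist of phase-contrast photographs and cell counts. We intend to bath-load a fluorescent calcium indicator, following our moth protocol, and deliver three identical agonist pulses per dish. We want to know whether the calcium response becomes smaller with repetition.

The indicator must be settled first. Cultured locust neurons rapidly compartmentalize and expel several common acetoxymethyl (AM) ester dyes. The moth protocol could therefore give shrinking responses that resemble desensitization, and drift correction would not restore the lost signal. Evidence for these failures is qualitative and comes from one laboratory, so we will check retention ourselves.

1. We will start with Cal-520 AM, which loads these cells well. After a 10-minute wash in L15 with 10 mM HEPES at pH 7.3, cells will receive 8 µM dye in that medium for 90 minutes at 30 °C.

2. We will perfuse continuously and take dim 500 ms exposures every 2 seconds at 475 nm, with 4 × 4 binning.

3. Pilot dishes will run for a full session, alongside dishes with the moth dye. Fluorescence should stay diffuse and stable. Puncta suggest sequestration, while fading in unilluminated fields suggests dye loss.

4. Separate pilot dishes will receive the ionophore calcimycin at 5 µM either early or late. It bypasses receptors, so a weak response implicates the dye. If late responses are weaker, we will shorten the session or revise loading. Intracellular injection is our fallback.

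5. Experiments will begin with 10 minutes of baseline to reveal spontaneous transients. Each pulse will be 10 µM carbachol for 1 minute, followed by 9 minutes of washout. Carbachol resists the surface acetylcholinesterase that most of these cells carry. Calcimycin will end every recording.

6. After subtracting background from each frame, we will calculate ΔF/F = (F − F₀)/F₀, with F₀ the pretreatment baseline. Each response will be 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Values above about 110% will prompt inspection for damage.

7. We will check recovery to baseline and compare first and third responses within cells. A decline will be interpreted biologically only if the pilot shows stable dye performance over that interval.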